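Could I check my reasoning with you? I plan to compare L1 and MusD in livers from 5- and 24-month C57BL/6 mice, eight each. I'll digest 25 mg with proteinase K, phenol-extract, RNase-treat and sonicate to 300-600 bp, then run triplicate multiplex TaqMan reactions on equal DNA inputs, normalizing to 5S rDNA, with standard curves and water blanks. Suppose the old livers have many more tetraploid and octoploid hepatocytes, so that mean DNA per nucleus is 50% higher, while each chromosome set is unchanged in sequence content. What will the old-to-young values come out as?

Relative copy-number PCR was developed for ordinary diploid DNA, but it does not require diploidy. It requires that target and reference be multiplied together when the genome is duplicated, and that both be recovered and amplified comparably across samples. The question is whether old liver meets those conditions.

The first concern is uneven replication. In some polyploid tissues, such as fly salivary glands, repeat-rich heterochromatin is under-replicated, which would distort a repeat-to-reference ratio. Hepatocytes, however, become polyploid through complete replication followed by failed division, and each chromosome set is stipulated to be unchanged. An octoploid nucleus therefore has four times the L1, MusD and 5S of a diploid one. Equal DNA inputs from old liver represent about two-thirds as many nuclei, but the same number of chromosome sets. Even before normalization, the signals should match.

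A second concern is that 5S is a tandem array, whose copy number can vary and whose recovery might differ from that of dispersed elements. To mimic a 50% gain, its signal would have to fall by a third specifically in old animals. Unchanged sequence content excludes a real loss, while proteinase K digestion and sonication to a common size leave little room for a recovery bias that large. Fragmentation destroys some templates, but with short amplicons and matched fragment sizes, the loss should be similar at both ages.

The old-to-young values should therefore come out at about 1.0 for both L1 and MusD, within assay scatter. Copies per nucleus will be 1.5 times higher, but so will 5S copies, giving 1.5 divided by 1.5. The design measures abundance per chromosome set, so polyploidy alone will not masquerade as retrotransposon expansion.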